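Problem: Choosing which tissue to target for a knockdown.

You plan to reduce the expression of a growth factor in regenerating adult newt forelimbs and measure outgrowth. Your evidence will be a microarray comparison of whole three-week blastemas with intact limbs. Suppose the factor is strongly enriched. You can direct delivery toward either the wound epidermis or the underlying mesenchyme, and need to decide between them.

Localize the factor in three-week sections before choosing either tissue. Use an antibody, identify erythrocytes and vessel walls explicitly, and note whether staining is inside vessels. Match the stage, because red cell clumps build up there over weeks. Do not count a cell as resident just because it has a nucleus.

Both of your options could miss the source. The nucleated red cells of adult newts carry growth factor and metalloprotease RNA, which the array pools with everything else. Their link to bulk enrichment is known for Newtic1 but is not established for growth factors. Reports from different labs are mixed, so verify the source of yours.

Alongside the staining, assay whole blood, followed by purified erythrocytes if it is positive. Negative circulating blood does not clear cells at the wound. As the protein may have spread from its source, consider in situ hybridization for the target and globin. Transcript concentrated in globin-positive cells implicates erythrocytes.

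Log the array result as whole-blastema enrichment, possibly from red cells, and choose the delivery site once the signal is localized.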